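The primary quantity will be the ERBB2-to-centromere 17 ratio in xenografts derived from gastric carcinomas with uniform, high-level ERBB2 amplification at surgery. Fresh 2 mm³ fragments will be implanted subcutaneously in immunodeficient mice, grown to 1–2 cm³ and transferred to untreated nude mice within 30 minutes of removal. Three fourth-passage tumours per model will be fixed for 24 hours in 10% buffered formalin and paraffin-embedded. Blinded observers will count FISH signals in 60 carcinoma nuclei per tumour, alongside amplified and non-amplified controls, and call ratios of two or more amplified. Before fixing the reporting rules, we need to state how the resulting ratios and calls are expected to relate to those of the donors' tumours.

The main question is whether four passages could select cells lacking the amplification. Each small fragment is a bottleneck, and copy number can drift. However, changing the call would require the ratio to fall from a high value, roughly five to ten or more, to below two. That would take near replacement by non-amplified cells or loss of most extra copies. The donors are uniformly amplified, ERBB2 is a likely growth driver, and no treatment selects against it, so this is unlikely. Modest numerical drift is much more plausible.

A second possibility is that the scored tissue is no longer the donor carcinoma. Mouse stroma replaces human stroma, and gastric implants in severely immunodeficient mice sometimes yield EBV-associated human lymphomas. Neither should dilute a count restricted to carcinoma nuclei: mouse cells lack the human centromere signal, and a lymphoid outgrowth should be recognised histologically and excluded as a failed model.

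Finally, sectioning truncates nuclei, and tightly clustered ERBB2 signals are difficult to count. These effects limit the precision of high ratios but will not bring them near two. Prompt handling and 24 hours in buffered formalin are suitable for FISH.

The xenografts should therefore retain high ratios, broadly similar to their donors', and all or nearly all should be called amplified. The reporting rules can keep the threshold of two and treat concordant calls as the expectation, without requiring identical ratios. Each tumour's ratio should be reported beside its donor's, with mean ERBB2 and centromere 17 counts and a note where clusters were estimated.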